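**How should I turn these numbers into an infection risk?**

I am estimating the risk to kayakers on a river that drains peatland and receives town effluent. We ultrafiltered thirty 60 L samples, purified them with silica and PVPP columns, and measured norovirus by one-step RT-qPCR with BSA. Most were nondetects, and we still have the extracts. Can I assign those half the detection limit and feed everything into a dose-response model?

Recheck the concentrations before modeling them. Peat-derived humics can remain after that cleanup and suppress RNA detection despite BSA, so your doses could be tenfold or even a hundredfold too low. Rerun extracts and standards with T4 gene 32 protein at 25 ng/µL plus 400 ng/µL non-acetylated BSA. The added protein probably helps reverse transcription, though reports of its benefit conflict. Confirm it by comparing norovirus RNA spikes in each extract and in water. Dilute or repurify anything still over about two cycles late, and treat persistently inhibited negatives as inconclusive instead of assigning them values.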